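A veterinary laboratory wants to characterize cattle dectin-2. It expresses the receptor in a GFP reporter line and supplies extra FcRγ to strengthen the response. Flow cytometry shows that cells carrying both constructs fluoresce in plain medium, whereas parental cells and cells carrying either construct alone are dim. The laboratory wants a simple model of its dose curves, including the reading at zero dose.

Every cell carries glycans, so zero dose need not mean zero ligand. Schematically, below saturation,

GFP = background + gain × (added ligand + culture glycans + spontaneous activity).

Extra adaptor raises the gain, probably exposing glycan recognition. A competing sugar shrinks the glycan term, while a nonbinding sugar spares it. Therefore, compare unstimulated cells after about 48 hours in 25 mM mannose or galactose, allowing old GFP to clear. A mannose-specific fall supports self-recognition, provided you confirm the cattle receptor's sugar preference.

Gain also amplifies variation between cells, so brighter, more sensitive reporters can transmit less information.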